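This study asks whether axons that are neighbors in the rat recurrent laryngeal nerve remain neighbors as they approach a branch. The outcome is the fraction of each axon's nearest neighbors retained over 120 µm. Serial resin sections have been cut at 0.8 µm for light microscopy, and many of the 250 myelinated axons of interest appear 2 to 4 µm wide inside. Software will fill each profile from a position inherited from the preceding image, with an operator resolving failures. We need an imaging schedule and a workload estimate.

The usual economy is to image every second or third section, since neighbor retention requires only positions, but with small axons this increases the total number of manual corrections. Their interiors cover few pixels, so modest wandering, shape change or misalignment can make the inherited seed miss. Failures per step then grow faster than the step count shrinks. Comparing the shift from an assumed tilt with the axon's radius gives false reassurance, because axons are not straight, regular tubes.

We will first measure inner areas on one section and calculate d = 2√(area/π). If this confirms that many diameters are below 4 µm, we will image, align and trace every section. Magnification will provide roughly ten pixels across an axon. Images will remain in grayscale, since binarizing can break the myelin outline and let fills escape.

Any proposal to omit sections must first pass a pilot. We will trace one short segment at 0.8, 1.6 and 2.4 µm, using identical axons with the smallest in their true proportion, and judge each spacing by its total stops over that segment.

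The workload will be estimated as axons × images × stops per axon per image at the chosen spacing. Until the wider spacings have been piloted, we will multiply the 0.8 µm total by 1.35 for every second section and 1.45 for every third. These factors have a narrow evidence base and describe interruptions, not hours.

We will then propagate all axons, drawing circles by hand where interiors are too small to fill. Because an unnoticed switch of identity would look like a change of neighbors, we will inspect every trace for jumps, abrupt area changes and excursions into pale gaps between sheaths. Area changes will be expressed as percentages of each axon's mean, allowing for greater fluctuation in small axons. Neighbor retention will be calculated only after these checks.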